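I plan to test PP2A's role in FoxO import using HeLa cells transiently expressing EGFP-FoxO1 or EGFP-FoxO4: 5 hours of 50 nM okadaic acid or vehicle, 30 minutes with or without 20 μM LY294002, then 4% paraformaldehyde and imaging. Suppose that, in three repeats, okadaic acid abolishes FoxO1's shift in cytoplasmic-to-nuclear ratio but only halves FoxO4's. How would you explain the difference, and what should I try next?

Think of what each FoxO molecule goes through. In growing cells, Akt phosphorylates it, 14-3-3 binds, and it accumulates in the cytoplasm. During five hours of okadaic acid, PP2A activity falls and that phosphorylation becomes more stable. LY294002 then shuts down the input to Akt, leaving 30 minutes for phosphates to come off and FoxO to enter the nucleus. Your FoxO1 apparently cannot make that transition, whereas some FoxO4 can.

Could FoxO4 simply be using PP2A that escaped inhibition? Some activity may survive 50 nM, but five hours allows substantial uptake, and the complete FoxO1 block shows that inhibition is effective under these conditions. Residual activity would have to support half of FoxO4's response and none of FoxO1's. That is possible, but would itself mean that the two have different phosphatase requirements, so it does not undo your comparison.

The cells also experience those five hours, and some may round up, making the nuclear boundary harder to measure. That should affect both constructs similarly and is unlikely to produce a reproducible isoform difference in cells that remain spread with intact nuclei. Keep okadaic acid present during the LY294002 step and measure each shift against its own matching baseline.

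The likeliest explanation is that FoxO1 import depends heavily on an okadaic acid-sensitive phosphatase, probably PP2A, while FoxO4 depends on it only partly, perhaps because another phosphatase or a route less constrained by 14-3-3 contributes. Next, I would deplete the PP2A catalytic or scaffold subunit, since okadaic acid also inhibits PP4 and PP6, and repeat the imaging alongside blots for phospho-Akt, FoxO1 Thr24 and Ser256, and the equivalent FoxO4 sites. If FoxO4 still loses those phosphates while FoxO1 keeps them, look for a second phosphatase. If it enters while still phosphorylated, examine its 14-3-3 binding and transport.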